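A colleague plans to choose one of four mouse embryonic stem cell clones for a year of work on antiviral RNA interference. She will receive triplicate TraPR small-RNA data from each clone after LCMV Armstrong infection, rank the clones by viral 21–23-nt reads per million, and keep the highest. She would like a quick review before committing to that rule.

The ranking may reflect more than siRNAs. In these libraries, abundant 21-nt reads from viral segment ends, carrying a non-templated 5′ G, fall inside her window. Whether they are breakdown fragments or Dicer products is unsettled, so simply deleting them could discard real signal. She should retain complete termini, align with soft-clipping, flag those reads, and rank the clones with and without them in each replicate. If the same clone wins, she can proceed with it. If the winner changes, she should report both rankings and carry both candidates forward.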